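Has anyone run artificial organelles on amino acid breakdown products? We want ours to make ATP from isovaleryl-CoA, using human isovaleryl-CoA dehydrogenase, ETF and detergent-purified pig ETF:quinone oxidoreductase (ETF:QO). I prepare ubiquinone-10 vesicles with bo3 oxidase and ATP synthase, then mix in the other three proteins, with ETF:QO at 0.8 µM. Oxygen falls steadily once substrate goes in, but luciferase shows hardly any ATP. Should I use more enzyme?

**Best answer:** First rebuild the vesicles with ETF:QO already in them. Added afterwards, it binds and passes electrons, which explains your oxygen trace, but it may also let protons leak. Adding more could make matters worse. Trouble can begin around 0.5 µM, although that figure rests on limited bacterial evidence. Find your own limit by titrating the pig enzyme into vesicles making ATP from NADH and the dehydrogenase NDH-2.

To rebuild, give 400 µL of 10 mg/mL liposomes 10 minutes on ice in 0.5% sodium cholate. Add roughly 200 µg ATP synthase, then 35 µg bo3, then 120 µg ETF:QO. Make up to 500 µL and wait 15 minutes at 4 °C. Only now remove the detergent on a cold desalting column. Spin for an hour at 100,000 × g and resuspend in 200 µL.

Confirm that NADH-driven ATP matches a batch lacking ETF:QO. Then try 5 mM isovaleryl-CoA, subtracting a gramicidin control. If the signal stays flat, check dehydrogenase turnover, because a slow enzyme can fail even with well-coupled vesicles.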